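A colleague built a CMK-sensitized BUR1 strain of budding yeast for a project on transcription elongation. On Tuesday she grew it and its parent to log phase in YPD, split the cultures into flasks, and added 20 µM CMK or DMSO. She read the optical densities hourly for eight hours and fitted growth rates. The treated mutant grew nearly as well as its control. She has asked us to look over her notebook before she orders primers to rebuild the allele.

The drug went in once, to liquid cultures that were then followed for several generations. Under those conditions, a properly sensitized Bur1 strain can look unresponsive. Substrate phosphorylation drops within 15 minutes but partly returns by 60–90 minutes, about one cell cycle, so most of her fit could reflect recovery. Probably new kinase accumulates as free drug is lost, although this is unproven. Sparse cells on agar have a large supply of inhibitor and can stay blocked for days. She should keep the strain and test it that way.

1. Cool molten YPD agar and add 10 mM CMK in DMSO at 1:1,000, for 10 µM. Make matching plates with 0.1% DMSO.
2. Bring mutant and parent to the same density. Prepare threefold serial dilutions, going far enough to yield isolated colonies.
3. Spot the two series beside each other on both kinds of plate.
4. Keep the plates at 30°C and photograph them daily until the controls have clear colonies, usually in two to three days.
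5. Record colony size and the last dilution that grows. Judge each strain against itself on DMSO, since the mutations alone can weaken the kinase. Bur1 is essential, so a good mutant grows on DMSO and barely or not at all on CMK, while the parent grows equally on both. If the answer is unclear, titrate CMK in the agar.
6. Confirm inhibition by giving log-phase cells 20 µM CMK and blotting for Rpb1 linker phosphorylation before treatment and at 15 minutes. This is more specific than serine 2 of the C-terminal repeats.

Experience differs among labs, so she should extend the blot through 90 minutes to check whether her strain recovers. If her project needs longer inhibition in flasks, she can try redosing every 20–30 minutes, treating the parent identically and confirming by blot that phosphorylation stays low.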